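Dear Student,

What would you do if a powder gave less sugar than its weight promised? Cellulose analysts face this with coarse grades, which probably admit acid too slowly to dissolve in the customary hour. They recover more by milling the powder first and letting it swell for longer.

Protein purifiers, meanwhile, can find their product swamped by proteins that cling to bacterial wall. The wall-digesting enzyme probably reaches it poorly in intact cells, so they dissolve the cells and then digest. In each trade, the useful repair comes early, where the material is opened up. Now consider your plan.

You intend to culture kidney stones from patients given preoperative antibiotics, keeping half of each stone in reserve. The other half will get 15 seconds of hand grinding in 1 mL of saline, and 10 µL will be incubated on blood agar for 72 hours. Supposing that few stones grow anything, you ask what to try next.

Your grit resembles those stubborn cellulose granules, and probably still encloses bacteria. Unlike the purifier, you would see no telltale contaminant, only an empty plate. Because you sample a hundredth of the liquid, slightly poor release could make a colonized stone seem sterile. Richer agar cannot grow cells that never reach it.

I would try bead beating next. Many positive stones yield only a handful of colonies, and brief grinding seems to miss about one positive in four, though the evidence is slim. A single short cycle appears to liberate enough organisms to outweigh those killed.

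Put each reserve half in a reinforced tube with metal beads and 1 mL of buffer. Run it for 15 seconds at about 8,000 rpm, and plate as before, alongside a processing blank. Identify any new growth and compare it with the patient's urine isolates.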